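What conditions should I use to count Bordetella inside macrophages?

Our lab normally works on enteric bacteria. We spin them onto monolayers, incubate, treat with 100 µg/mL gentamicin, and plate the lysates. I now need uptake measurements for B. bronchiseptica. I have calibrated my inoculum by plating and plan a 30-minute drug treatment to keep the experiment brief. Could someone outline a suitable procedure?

The biggest change is the gentamicin concentration, which may need to be ten times higher. You might recover only 0.01% of input from inside the cells. A treatment that kills 99.9% leaves ten times that amount alive, and rinsing will not dislodge all the adherent survivors.

Try 1 mg/mL, which is 20 µL of 50 mg/mL stock per final mL. The evidence behind this value is narrow, so verify it for every strain. Incubate the entire inoculum in medium alone with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C. Remove the drug by washing and spread the whole sample. You want the smallest dose that produces no colonies on repeated attempts.

Next, drop the centrifugation if your strain is cytotoxic. Forced contact speeds necrosis, and leaky macrophages stop sheltering their bacteria. Begin with about 100 bacteria per cell for one hour. After the antibiotic, check that lactate dehydrogenase in the medium matches uninfected wells, and infect more lightly if it is higher. Finally, wash, lyse in 0.5% Triton X-100, and plate.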